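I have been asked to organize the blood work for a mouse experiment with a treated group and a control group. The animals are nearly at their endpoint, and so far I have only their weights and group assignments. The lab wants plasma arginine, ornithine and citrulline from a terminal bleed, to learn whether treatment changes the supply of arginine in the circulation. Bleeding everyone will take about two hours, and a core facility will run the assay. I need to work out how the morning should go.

What matters most is how long each tube waits. If I collect everything into an ice bucket, my first samples will sit for two hours. That can leave arginine below 20 µM and ornithine above 150 µM, when I would expect around 110 and 65 in fasted, chow-fed males. Arginase probably keeps converting one to the other, and I cannot trust ice, EDTA or a clean draw to stop it. The loss could dwarf any treatment effect.

So I will put the centrifuge beside the collection station and stagger the mice or recruit a helper. I will draw into EDTA, spin each tube immediately, remove the plasma, quick-freeze it and store it at −80°C. I will log each time from draw to freezing. Plasma contains arginase too, so the core must deproteinize promptly on thawing.

If some waiting is unavoidable, I will first split blood from several mice per group and compare immediate separation with my longest hold. I can accept the wait only if its effect is small beside the difference we seek. The evidence for this artifact is preliminary, so I have no established safe interval to rely on.

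Would equal waits make things fair? They might not, because liver injury raises plasma arginase and one group could lose more. Alanine aminotransferase and arginase activity will help me spot that risk, although normal values will not prove preservation.

Before averaging, I will look at each mouse. Arginine should normally exceed ornithine, and a sharp reversal with a roughly preserved sum suggests conversion. I will also calculate arginine/(ornithine + citrulline), expecting about 0.8 on chow and distrusting anything below 0.1.

If tubes do get held, I will not report them as circulating levels without validation against promptly processed samples. Losses are too uneven for a correction factor, so I would repeat the collection.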